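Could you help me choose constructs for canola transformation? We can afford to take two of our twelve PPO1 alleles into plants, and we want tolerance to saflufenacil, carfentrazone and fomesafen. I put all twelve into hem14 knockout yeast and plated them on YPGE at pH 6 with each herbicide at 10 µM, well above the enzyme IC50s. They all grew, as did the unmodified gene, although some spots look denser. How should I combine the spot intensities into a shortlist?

Most people would average the intensities and take the top two. Because the unmodified gene also supports growth, that would mostly select for good complementation. Your shortlist needs plates that stop wild type, which can take 200–600 times the enzyme IC50 and a different pH for each compound.

1. Prepare YPGE at pH 3 and pH 6, adding acid after autoclaving and cooling to protect the agar.
2. From 100 mM DMSO stocks, add 5 mL per liter for 500 µM saflufenacil or 1 mL per liter for 100 µM carfentrazone. Expect the former to work better at pH 3 and the latter at pH 6.
3. These starting points rest on limited evidence, so try wild type at both pH values in twofold dose steps, watching for precipitate. Keep conditions that nearly eliminate growth.
4. Retest the alleles with about four biological replicates, ranking growth relative to herbicide-free plates of equal pH and DMSO content.

Fomesafen may never stop wild-type yeast. If so, test your leading alleles against it enzymatically before committing two to canola.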